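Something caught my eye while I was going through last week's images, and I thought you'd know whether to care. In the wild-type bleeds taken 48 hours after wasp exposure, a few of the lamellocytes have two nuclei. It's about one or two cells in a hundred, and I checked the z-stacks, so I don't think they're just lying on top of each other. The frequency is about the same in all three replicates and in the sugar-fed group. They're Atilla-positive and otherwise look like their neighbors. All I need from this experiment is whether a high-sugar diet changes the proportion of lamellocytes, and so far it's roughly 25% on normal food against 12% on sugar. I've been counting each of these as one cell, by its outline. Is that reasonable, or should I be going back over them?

Yes, that's reasonable, and there's no need to go back over them. You're measuring the proportion of cells that are lamellocytes, and an Atilla-positive cell with one continuous outline is one lamellocyte, however many nuclei it has. Occasional binucleate lamellocytes aren't alarming in parasitized larvae. They could come from incomplete division or fusion, but you don't need to know which for this experiment.

They also can't explain your result. Even if you counted every one as two cells, 25% would rise to about 25.4% at most, and 12% to about 12.2%. Since the frequency is similar on both diets and across replicates, the comparison stays essentially the same.

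Keep using the same rule for the total hemocyte count, and add a line to your methods saying that binucleate cells, about 1 to 2% of lamellocytes in both groups, were counted once by outline. Then carry on with the diet comparison.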